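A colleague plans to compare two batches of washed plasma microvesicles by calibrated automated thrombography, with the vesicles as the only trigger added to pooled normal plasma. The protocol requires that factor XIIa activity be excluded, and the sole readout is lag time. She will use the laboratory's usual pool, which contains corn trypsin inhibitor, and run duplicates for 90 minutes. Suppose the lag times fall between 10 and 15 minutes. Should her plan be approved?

Yes, the plan suits its purpose.

This kind of assay runs into trouble when someone needs peak or total thrombin from weak samples. In pooled normal plasma, washed vesicles from healthy donors mostly give curves that are unfinished at 90 minutes, because the plasma's tissue factor pathway inhibitor (TFPI) damps the trigger. The area cannot then be calculated, and the peak is overestimated. For that job, one blocks TFPI with antibody, leaves out corn trypsin inhibitor (CTI) and adds no phospholipid.

Her requirements are different. She must exclude factor XIIa activity, and CTI is the reagent that does so. Removing it would reopen the contact route and defeat the experiment. She also reads only lag time, which is set when thrombin first rises and does not depend on the curve coming back down. Lags beyond about 20 minutes repeat poorly, but values of 10 to 15 minutes are short of that range.

She should keep the CTI, run her duplicates and compare the lag times as planned.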